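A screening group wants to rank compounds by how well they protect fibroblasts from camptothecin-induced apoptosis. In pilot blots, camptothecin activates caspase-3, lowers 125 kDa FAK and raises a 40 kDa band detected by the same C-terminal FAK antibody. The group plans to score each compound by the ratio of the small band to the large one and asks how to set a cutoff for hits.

**1. What must be true before any cutoff is meaningful?**

The ratio must reflect caspases converting one band into the other. The pilot does not establish that. In some cells, genotoxic drugs induce transcription of FRNK, a 40 kDa protein identical to FAK's C-terminal region, while FAK is removed independently. A transcription inhibitor could then score as a hit without saving any cells.

**2. How should the group check the readout?**

The key is to give camptothecin to matched cells lacking FAK through an upstream exon disruption that preserves FRNK's promoter and exons. A band induced there needs no parent protein. Persistence under a verified QVD-OPh caspase block, together with a rise in FRNK's unique first exon by RT-PCR, would support separate synthesis.

**3. How does the answer change the screen?**

If the band arises without FAK, the group should drop the ratio and measure caspase activity and survival directly. If it requires both FAK and caspases, cleavage is supported, and a cutoff can be calibrated using camptothecin controls with and without QVD-OPh.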